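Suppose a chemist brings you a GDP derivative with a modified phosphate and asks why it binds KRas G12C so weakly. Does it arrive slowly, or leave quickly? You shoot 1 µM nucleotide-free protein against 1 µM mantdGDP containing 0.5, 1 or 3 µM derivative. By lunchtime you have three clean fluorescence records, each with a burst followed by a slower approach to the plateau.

A quick answer is liable to overstate how fast the derivative arrives. It counts everything missing from the burst as protein that caught the derivative, although 20–30% of the KRas may simply be unable to bind yet. With a quarter in that condition and excess ligands competing equally, the slow-to-fast ratio becomes five to three, inflating the on-rate about 1.7-fold. If that pool wakes more slowly than probe replaces derivative, the off-rate should also come out low. These biases are predictions, and neither has been measured directly.

Would a titration warn you? No, because the pool eventually binds. What you need is a fourth record, just as long, with the same protein and magnesium but no derivative. Ask whether numerically integrated one-step binding describes it.

If there is leftover slow signal, put N ⇌ R ahead of both binding reactions, with forward rate ka and reverse rate kb. Begin with the fraction ka/(ka + kb) in the competent form, R. Answer your chemist only when a single parameter set reproduces all four records.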